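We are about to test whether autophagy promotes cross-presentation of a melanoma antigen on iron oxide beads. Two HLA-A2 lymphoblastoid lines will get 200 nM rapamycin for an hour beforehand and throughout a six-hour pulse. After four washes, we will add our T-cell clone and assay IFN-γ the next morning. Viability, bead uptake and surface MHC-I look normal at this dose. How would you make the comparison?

Most people would compare bead responses with and without rapamycin, expecting a rise. Prepare for a drop, and pilot it, since evidence is sparse. Despite washing and your reassuring checks, even responses to processing-independent peptide can fall.

Add minimal-peptide wells under both treatments, titrating peptide and beads to comparable, subsaturating responses. Across independent experiments in each line, test whether ln(rapamycin/vehicle) for beads minus ln(rapamycin/vehicle) for peptide differs from zero. Equal proportional drops suggest general suppression. Credit processing only with a difference that uptake, measured alongside, cannot explain.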